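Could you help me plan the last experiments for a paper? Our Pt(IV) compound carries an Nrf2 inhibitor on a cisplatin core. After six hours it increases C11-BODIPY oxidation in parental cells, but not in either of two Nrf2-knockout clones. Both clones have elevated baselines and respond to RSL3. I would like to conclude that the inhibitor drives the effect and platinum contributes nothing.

Hold that conclusion, because your clones may see little of either payload. Both are freed by reduction, which losing Nrf2 could slow. RSL3 shows only that the probe can read higher, and an elevated baseline can coexist with poor activation.

1. Run vehicle, prodrug, free cisplatin, free inhibitor, and the free pair at matched doses in all three lines. Cisplatin bypasses reduction, so a knockout response to it would point toward a delivery problem with the prodrug.
2. Put most of your effort into comparing delivery at 2, 6 and 24 hours. Quantify cellular platinum by ICP-MS, and intact compound and liberated inhibitor by LC-MS.
3. If the clones accumulate platinum normally but liberate less inhibitor, report impaired activation. If both measures match the parent, you have support for Nrf2 dependence, though platinum may still contribute.

A glutathione assay cannot replace step 2, since protein cysteines may reduce your compound. Published findings on the need for glutathione conflict, so test yours by repeating that step in parental cells given buthionine sulfoximine.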